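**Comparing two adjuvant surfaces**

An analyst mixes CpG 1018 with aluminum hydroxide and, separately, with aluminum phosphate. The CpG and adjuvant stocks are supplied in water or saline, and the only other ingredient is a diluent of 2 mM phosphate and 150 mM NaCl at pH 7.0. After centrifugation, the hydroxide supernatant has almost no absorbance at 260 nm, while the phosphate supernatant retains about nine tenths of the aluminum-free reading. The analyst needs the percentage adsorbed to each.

Calculate adsorption directly from supernatant depletion, using the aluminum-free tube as the reference.

This calculation becomes doubtful when the detergent LDAO is present, whether added with the buffer or carried in with an antigen. At 0.05%, it can remove unbound CpG, apparently as a precipitate, even from clear saline at pH 7. The control then loses CpG as well, and partial uptake by a negative adjuvant should first be treated as possible incompatibility. Findings vary between laboratories, so anyone using LDAO should compare aluminum-free recovery with and without it. Here, neither the stocks nor the diluent contain detergent, and the standard procedure applies.

1. Prepare replicate samples and aluminum-free controls with identical CpG concentrations, volumes and buffer.
2. Give all tubes the same treatment, such as two hours of mixing followed by overnight refrigeration.
3. Centrifuge, and withdraw each supernatant without disturbing the pellet.
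4. Read A260 against a matched blank, diluting into the instrument's linear range where necessary.
5. Calculate CpG 1018 in mg/mL as A260/(25.6 × path length in cm), and multiply by any dilution factor.
6. Calculate percentage adsorbed as 100 × (1 − supernatant concentration/control concentration). Report the mean and the spread of the replicates.
7. Compare the result with each adjuvant's zeta potential, measured in the same buffer without CpG.

The analyst's readings correspond to nearly complete adsorption on aluminum hydroxide and about 10% on aluminum phosphate. This order agrees with their expected charges. Aluminum hydroxide is positive in low phosphate and attracts the oligonucleotide, whereas aluminum phosphate is negative and should hold little. Whether the smaller value differs from zero is an ordinary question of replicate error. Report both values with the buffer composition, because a much higher phosphate concentration can reverse the charge on aluminum hydroxide.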